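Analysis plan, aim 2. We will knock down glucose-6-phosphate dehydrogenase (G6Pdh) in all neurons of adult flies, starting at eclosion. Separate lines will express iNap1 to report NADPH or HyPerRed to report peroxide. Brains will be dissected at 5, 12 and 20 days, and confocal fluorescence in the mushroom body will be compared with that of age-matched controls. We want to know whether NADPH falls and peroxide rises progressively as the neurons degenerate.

By the final session, these neurons will have had impaired antioxidant metabolism for nearly three weeks. Anecdotally, both sensors appear to lose all fluorescence in older neurons with pentose phosphate pathway knockdown, while controls fade less. Age matching could therefore leave us with no final measurement, or with a false fall in peroxide. We will proceed in this order.

1. Before raising the main cohort, we will image a few control, knockdown and sensorless brains at 20 days with identical settings. The sensorless brains will define background.

2. We will compare the two sensors. Oxidation should lower iNap1 excited at 405 nm and raise HyPerRed, so joint dimming will be treated as suspected sensor failure.

3. We will test responses in each genotype. For iNap1, we will apply 100 µM cumene hydroperoxide followed by 40 µM NADPH. For HyPerRed, we will apply 600 µM H2O2 followed by 10 mM pyruvate. These treatments work in digitonin-permeabilized larval eye discs and are our starting conditions for adult brains.

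4. We will require fluorescence above background and a reversible response in both genotypes at every age analysed. Dark or unresponsive samples will be counted and reported as unmeasurable, and will not enter the averages as zeros.

5. We will reserve siblings for fixation at 20 days and stain them for the lipid oxidation product 4-hydroxynonenal (antibody 1:100) and N-cadherin (1:10). The damage score will be the first signal divided by the second in the mushroom body calyx. This score rises with neuronal G6Pdh knockdown at that age and needs no working sensor.

If both genotypes pass the pilot, we will keep all three imaging ages. If either fails, we will end imaging at the latest earlier age at which both pass and use the stain to assess day 20.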